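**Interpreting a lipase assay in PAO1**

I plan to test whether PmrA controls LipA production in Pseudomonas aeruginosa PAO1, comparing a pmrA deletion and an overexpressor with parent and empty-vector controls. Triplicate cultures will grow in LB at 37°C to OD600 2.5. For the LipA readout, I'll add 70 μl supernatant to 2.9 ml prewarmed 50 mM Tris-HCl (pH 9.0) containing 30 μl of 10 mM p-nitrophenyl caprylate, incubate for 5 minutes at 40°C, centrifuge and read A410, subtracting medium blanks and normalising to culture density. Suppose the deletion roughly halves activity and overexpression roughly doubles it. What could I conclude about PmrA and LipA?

p-Nitrophenyl caprylate reports ester hydrolysis by whatever enzymes are in the supernatant, and PAO1 secretes a second lipase, LipC, as well as LipA. Could LipC be behind the changes? To account for the halving, it would have to supply at least half of the parent's activity and vanish in the deletion. LipA is the dominant secreted lipase in ordinary broth culture, however, and LipC is only weakly expressed. Even if LipC supplied a tenth of the signal, as a rough illustration, losing all of it would lower the reading by just 10%, and it would have to rise about elevenfold to double the total. It is too minor to explain your pattern, so the assay is a reasonable readout of LipA.

You could therefore conclude that PmrA positively regulates the production of active extracellular LipA under these conditions. The opposite effects of deletion and overexpression support each other, provided that the deletion is compared with the parent, the overexpressor is compared with the empty-vector strain, and the twofold differences stand clear of the scatter among your triplicates. Harvesting at the same OD600 and normalising to density accounts for cell number, while the medium blanks correct for spontaneous substrate hydrolysis at pH 9.0. Since about half the activity remains in the deletion, PmrA raises LipA output but is not essential for it.

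The result leaves open the step at which PmrA acts, because supernatant activity reflects transcription, translation, folding and secretion together. To locate that step, measure lipA mRNA and compare transcriptional and translational lipA reporters in the same strains. If transcription changes, a promoter-binding assay with purified PmrA would then address whether the control is direct.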